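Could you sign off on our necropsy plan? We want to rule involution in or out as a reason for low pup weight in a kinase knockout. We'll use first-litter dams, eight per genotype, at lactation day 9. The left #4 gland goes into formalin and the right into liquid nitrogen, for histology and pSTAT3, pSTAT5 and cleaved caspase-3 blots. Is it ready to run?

Not quite, because you hope to exclude something everywhere by looking in one place. That works only if all the places change together. Otherwise, a local negative gets mistaken for a general one. Both of your samples come from the same pair, so regression among the other four pairs would go undetected, and you might strike off the true cause.

A mouse's thoracic #3 glands can involute early even when her #4 markers are normal. We don't know the mechanism, or whether your knockout behaves this way, but it means that #4 cannot rule involution out.

Add #3 to the dissection sheet for every dam, fixing the left and freezing the right after trimming off muscle. Give it the same histology and blots as #4, keep the lysates separate, and compare each with the matching control position.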